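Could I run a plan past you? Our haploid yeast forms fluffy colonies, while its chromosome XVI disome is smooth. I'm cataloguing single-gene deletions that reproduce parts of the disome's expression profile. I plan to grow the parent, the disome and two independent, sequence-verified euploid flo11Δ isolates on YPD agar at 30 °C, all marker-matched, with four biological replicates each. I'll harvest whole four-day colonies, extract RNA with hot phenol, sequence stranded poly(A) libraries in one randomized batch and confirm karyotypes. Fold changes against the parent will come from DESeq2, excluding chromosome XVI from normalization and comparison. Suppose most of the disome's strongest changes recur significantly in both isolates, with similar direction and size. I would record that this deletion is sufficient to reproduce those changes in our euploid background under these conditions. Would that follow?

I want to match the wording of your claim to what the comparison measures. Bulk expression analysis is easiest to interpret in uniform liquid cultures, where a fold change approximates what happens in a typical cell. Four-day colonies contain cells with different ages and access to oxygen and nutrients. Deleting FLO11 should flatten a fluffy colony, so the deletion and the disome could share many changes simply because both are smooth.

Does that undermine sufficiency? I don't think so. If deleting the gene changes architecture, and architecture changes whole-colony RNA, the deletion has still produced those changes. It would matter if you claimed that Flo11 regulates those genes directly, or that the disome acts through FLO11, but your statement claims neither. Another smooth mutant would test specificity, which your catalogue entry does not require.

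DESeq2 normalization assumes that expression does not shift predominantly in one direction. An extra chromosome strains that assumption, but you exclude chromosome XVI from both normalization and comparison. Any global difference in RNA per cell would remain invisible, which is acceptable for comparing relative profiles. Using the same parent in both contrasts also introduces shared noise, though that is unlikely to explain large, significant changes across most of your strongest genes with four replicates.

Could something other than the deletion be responsible? Transformation can introduce mutations or aneuploidy, and selection markers can alter metabolism. Two independent, verified isolates, confirmed karyotypes and matched markers make those explanations unlikely. Hot phenol should cope with the fluffy parent's extracellular matrix, so I see little risk of extraction bias creating the whole pattern.

I would go ahead as planned, and I am quite confident that the result you describe would support your conclusion. The risk of misattribution is low, and your wording already limits sufficiency to the recurring changes, in your euploid background, under these conditions.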